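Yeast two-hybrid tests are meant to reveal which protein fragments bind a partner. Spectrin shorn of its first domain gives a faint signal, but sacrificing one further helix gives a strong one. The retained helix probably hides the binding site.

Receptor mutagenesis holds a similar surprise. Altering one residue in a membrane helix can, for unknown reasons, block the receptor's removal from the surface, while swapping out the whole helix does not. In each, a modest change performs worse than a drastic one.

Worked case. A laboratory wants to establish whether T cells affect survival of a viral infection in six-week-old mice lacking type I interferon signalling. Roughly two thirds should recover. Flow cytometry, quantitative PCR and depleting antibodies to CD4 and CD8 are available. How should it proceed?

This system can also be dismantled by degrees, and a retained part may be worse than nothing. Depleting one subset is the modest change, and depleting both the drastic one. Here the modest change is the one usually skipped, leaving subset effects undiscovered.

Do not screen with combined depletion alone, since it can give better survival than either single depletion. This does not hold in every model, so check with four concurrent groups: isotype, each antibody separately, and both. Allow about 25 per group to detect a fall to 20% survival. Verify depletion in the affected organ, weigh daily, and measure tissue virus near three weeks before discounting T cells.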